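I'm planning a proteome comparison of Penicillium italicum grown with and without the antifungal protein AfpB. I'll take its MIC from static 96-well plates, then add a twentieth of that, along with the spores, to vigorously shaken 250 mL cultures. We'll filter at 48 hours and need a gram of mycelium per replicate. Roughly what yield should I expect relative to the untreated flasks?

Your estimate would depend on a well predicting a flask. Whenever an inhibitor is calibrated in one culture format and applied in another, the organism's growing conditions change, and its sensitivity may change with them. That alone tells us neither the direction nor the size of any shift.

There is a warning from a close relative, though. In Penicillium digitatum, AfpB added at inoculation can prevent growth in strongly shaken flasks at about a sixtieth of the static MIC. Even at 1/130 it can cost about 95% of the biomass, despite richer medium and more spores. The cause is unknown and the evidence covers one fungus, so I can only suspect the same of yours. If it holds, your twentieth will give you nothing to filter.

Treat the yield as unknown until you have titrated in the final vessel, to well below MIC/100. Keep the 250 mL volume, shaking, medium, spore density and 48-hour harvest. Set up an untreated control and twofold dilutions from MIC/16 to MIC/1,000, adding higher doses if everything grows normally or lower ones if nothing grows. The harvest weights should reveal where partial inhibition lies. Choose a reproducible dose there, divide your gram by the yield per flask, and round up for the number of flasks.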